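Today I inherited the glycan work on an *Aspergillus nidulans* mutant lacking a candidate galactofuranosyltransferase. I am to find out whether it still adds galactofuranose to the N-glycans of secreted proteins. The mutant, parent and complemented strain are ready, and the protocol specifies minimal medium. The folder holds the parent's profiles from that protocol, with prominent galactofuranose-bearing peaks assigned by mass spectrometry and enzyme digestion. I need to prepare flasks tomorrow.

The parent's galactofuranose peaks come from the very medium I will be using. That settles my choice. I would pilot other broths if the product were missing from the parent, as Och1-dependent glycans are from *A. fumigatus* in minimal medium, because then a deletion would have nothing to remove. Here I have a clear signal to lose.

I will follow the existing protocol with all three strains and an uninoculated flask, using one batch of medium. Then I will check whether those peaks fall in the mutant and recover with complementation.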